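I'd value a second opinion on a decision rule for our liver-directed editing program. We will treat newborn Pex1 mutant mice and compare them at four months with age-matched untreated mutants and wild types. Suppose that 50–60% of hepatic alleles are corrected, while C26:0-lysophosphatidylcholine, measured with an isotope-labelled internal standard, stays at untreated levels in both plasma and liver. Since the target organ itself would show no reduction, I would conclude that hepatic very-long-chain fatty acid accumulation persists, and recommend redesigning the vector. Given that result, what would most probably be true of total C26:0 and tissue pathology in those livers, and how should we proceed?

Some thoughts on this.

The rule assumes that C26:0-lysophosphatidylcholine in liver reports the liver's own fatty acid burden. The labelled standard makes recovery or ion suppression an unlikely explanation for the unchanged value, and age matching removes developmental drift. Inadequate editing also seems unlikely. Hepatocytes contribute only part of liver DNA, so 50 to 60% correction with a liver-directed vector suggests that most carry a functional allele. In a recessive disorder, that should restore substantial peroxisomal oxidation.

Treated animals nevertheless remain largely mutant outside the liver, unlike the wild types. Uncorrected tissues and blood cells can keep supplying C26:0-lysophosphatidylcholine to the circulation, and liver samples can acquire it through uptake and retained blood. The plasma and liver measurements may thus reflect the same external source, so their agreement is not independent evidence of hepatic failure.

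This lysolipid is also only a small fraction of total C26:0, most of which is held in other phospholipids, sphingolipids and neutral lipids. Corrected hepatocytes could clear those larger stores while a minor, continually replenished pool stayed high. They should also process branched fatty acids and toxic bile acid intermediates better, and treatment at birth would precede much of the injury.

Most probably, then, total hepatic C26:0 would be substantially reduced, possibly to near wild-type levels, and pathology would be improved. The direction is more certain than the extent or the explanation for the persistent marker. Do not redesign the vector on this result. Measure total C26:0 after hydrolysis of liver lipids and score histology blind in the same three groups, reconsidering the vector only if those also show no rescue.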